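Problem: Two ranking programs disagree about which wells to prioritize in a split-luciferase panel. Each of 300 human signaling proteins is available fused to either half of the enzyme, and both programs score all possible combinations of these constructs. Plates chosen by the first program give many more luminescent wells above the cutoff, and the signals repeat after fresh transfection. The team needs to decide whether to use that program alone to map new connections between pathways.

Before deciding, mark every well in which both enzyme halves carry the same protein. Count these among each program's picks and positives. Self-association is generally much more common than binding between two arbitrary proteins, so favoring these wells raises the hit rate without connecting any pathways. They repeat well because the homodimers are real.

Split the existing results into same-protein and different-protein pairs. For each program and pair type, report positives/(positives + negatives), with counts and a binomial confidence interval. List failed transfections and constructs that signal with control partners separately.

If the first program had only a handful of different-protein pairs tested, it remains unvalidated for your purpose. Remove self-pairs and training pairs from both rankings, select equally long new lists, and plate them with positive and random reference pairs. Check also that the picks do not simply follow the best-connected proteins.

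Prefer the first program only if it leads on different-protein pairs. If its lead vanishes, it came from predicting homodimers, a useful ability to evaluate separately against random and degree-ranked self-pairs.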